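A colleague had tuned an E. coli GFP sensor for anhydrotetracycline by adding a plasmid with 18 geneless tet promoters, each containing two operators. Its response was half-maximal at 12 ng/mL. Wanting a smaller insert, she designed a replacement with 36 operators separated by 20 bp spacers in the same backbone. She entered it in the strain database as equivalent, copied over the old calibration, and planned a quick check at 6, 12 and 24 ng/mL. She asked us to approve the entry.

The calibration should not be copied. Thirty-six bare operators should hold more TetR than 36 inside promoters, even promoters with nothing downstream. Her sensor will probably be brighter without inducer, show a smaller fold induction and reach its midpoint below 12 ng/mL, so her three doses could miss the rise. The size of this shift is not established and needs measuring. She should titrate both plasmids and the empty backbone together, including zero and doses far below 6 ng/mL. To recover the original behavior, she should try shorter arrays and keep whichever matches.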